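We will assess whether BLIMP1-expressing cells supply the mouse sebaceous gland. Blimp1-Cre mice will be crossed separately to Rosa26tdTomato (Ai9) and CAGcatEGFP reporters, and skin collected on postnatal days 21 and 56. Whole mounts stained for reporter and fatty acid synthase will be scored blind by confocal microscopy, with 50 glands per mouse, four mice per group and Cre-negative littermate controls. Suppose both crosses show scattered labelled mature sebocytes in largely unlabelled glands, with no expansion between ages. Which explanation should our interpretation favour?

Cre marking is permanent and inherited, and sebocytes turn over in roughly one to two weeks. BLIMP1-expressing progenitors supplying the gland should therefore produce labelled sectors or whole glands by day 56. Could silent reporters be hiding such descendants? The labelled sebocytes show that both reporters work in this lineage, and two different insertion sites and fluorescent proteins are unlikely to fail in the same scattered pattern. Isolated mature cells without expansion instead fit Cre switching on late, in cells that are soon shed. We will favour BLIMP1 expression in terminally differentiating sebocytes, with the gland maintained by progenitors that have not expressed it.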